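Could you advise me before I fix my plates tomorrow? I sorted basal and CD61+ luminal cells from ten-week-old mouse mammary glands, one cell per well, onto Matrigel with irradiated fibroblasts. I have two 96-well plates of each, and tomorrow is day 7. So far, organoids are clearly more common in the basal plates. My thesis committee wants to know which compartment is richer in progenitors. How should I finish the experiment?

Keep the cultures alive and replate every well into a colony assay, including those that look empty. Luminal clones are often too small to see, so inspection can miss about half of them and give basal cells a false lead.

Note which wells show structures. Harvest each separately with 5 mg/ml dispase for 60–90 minutes at 37°C, followed by 0.25% trypsin/EDTA for 3–4 minutes and pipetting. Seed adherent cultures with irradiated fibroblasts in mammary colony medium containing serum and EGF. Use 5% oxygen and 10 µM Y-27632, or you will underdetect basal colony-forming cells. Plate small or invisible clones whole, and dilute large ones.

Count epithelial colonies after 6–7 days, then give your committee two results. Frequency is wells yielding any colony divided by wells assayed. Output per clone is colonies divided by the fraction plated, shown as a median and distribution. Tabulate visibility against colony yield for each population, and check whether requiring several colonies changes your conclusion. Culture can awaken latent potential, so assay freshly sorted cells too if you want pre-existing activity.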